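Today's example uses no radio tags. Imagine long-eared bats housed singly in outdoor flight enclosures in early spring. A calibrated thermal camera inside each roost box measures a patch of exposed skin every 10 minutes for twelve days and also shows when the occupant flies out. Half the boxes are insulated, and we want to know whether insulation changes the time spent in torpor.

You might call the last frame before takeoff normal, or pick the commonest temperature. But skin can stay cool for days, even up to departure, so both choices can make torpor disappear. Rank all of one bat's readings, find the 80th percentile, and put your cutoff 3°C lower. Now look at the trace. Was the bat actually warm at that percentile? Unless over about a fifth of its readings were warm, you will still undercount. These numbers are rules of thumb, so try others and see whether your conclusion survives.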